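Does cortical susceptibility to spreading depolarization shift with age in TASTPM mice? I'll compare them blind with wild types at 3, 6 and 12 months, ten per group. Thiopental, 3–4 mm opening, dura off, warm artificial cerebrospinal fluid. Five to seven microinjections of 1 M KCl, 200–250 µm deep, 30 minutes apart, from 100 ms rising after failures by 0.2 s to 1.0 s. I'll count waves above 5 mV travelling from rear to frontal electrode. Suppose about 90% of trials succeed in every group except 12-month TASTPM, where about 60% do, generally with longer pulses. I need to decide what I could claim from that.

The obvious reading is that TASTPM cortex becomes harder to drive into spreading depolarization by 12 months. Fewer trials produce a travelling wave, and the successful ones generally need more KCl. Both observations point to a raised threshold, while wild types stay responsive at every age.

What could undo that is the 1.0 s cap. If the largest pulse were only marginally adequate, failures might reflect underdosing, and small differences in delivery could masquerade as resistance. But the same concentration, depth and pulse series succeed about 90% of the time in the other five groups, including age-matched wild types and younger TASTPM mice. The stimulus is clearly adequate for ordinarily susceptible cortex. Delivery would have to be selectively poorer across one group of ten mice, tested blind, and nothing here suggests that. A longer pulse might well trigger waves in the failed trials, but needing a larger dose is exactly what reduced susceptibility means. The cap only limits how far I can measure the threshold, so any mouse that never responds will be recorded as having a threshold above 1.0 s.

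The five to seven trials in each mouse are related, and pulse length depends on earlier failures, so the animal is the unit of replication. I'll compare the shortest effective pulse and the success rate per mouse, and test the genotype-by-age interaction directly.

Provided that the difference holds across animals, the first reading stands. I can claim that, under thiopental, TASTPM mice show an age-dependent reduction in susceptibility to KCl-evoked, propagating spreading depolarization, undetected at 3 and 6 months and present by 12 months, with no comparable change in wild types.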